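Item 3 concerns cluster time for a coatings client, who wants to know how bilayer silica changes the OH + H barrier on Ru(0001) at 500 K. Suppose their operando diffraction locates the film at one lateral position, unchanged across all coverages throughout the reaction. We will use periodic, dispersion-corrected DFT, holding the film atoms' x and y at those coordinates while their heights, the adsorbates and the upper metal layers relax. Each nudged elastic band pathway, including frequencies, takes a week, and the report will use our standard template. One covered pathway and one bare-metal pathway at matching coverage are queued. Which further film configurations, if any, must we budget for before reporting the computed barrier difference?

A barrier difference is meaningful when the two calculations differ only by the film. Here the metal, reaction and coverage match, so the main question is whether one film position represents the working surface. Bilayer silica binds weakly to ruthenium, and sliding it changes which part of a silica ring sits above the reacting atoms. If its position were unknown, or shifted with coverage, several placements would deserve a calculation. But the diffraction finds one position throughout the reaction, under operating conditions. Other placements would each spend a week describing a surface the client does not observe.

Next, think about the constraint, which only the covered pathway carries. Diffraction gives average positions, while atoms at 500 K vibrate around them, so fixing x and y omits some local flexing. That would be serious if a molecule had to squeeze through a ring. In this step, however, OH and H combine on the metal beneath the film. The main way for the stiff silica network to make room is to lift or buckle, and the free heights allow that.

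The frequencies deserve the same check. Frozen lateral film motions are absent from both the initial and transition states, so their contributions should largely cancel within the covered barrier. The hydrogen vibrations, which dominate the zero-point correction, remain available in both pathways.

Could both calculations share an error that their comparison hides? The density functional may misjudge O–H bond formation, but much of that error cancels on subtraction. Its description of dispersion affects the film height and cancels less completely. That is an ordinary limit of the method, which extra lateral placements would not reduce. Likewise, trapping of water under the film could alter the overall rate, but the client has asked about one elementary barrier.

Budget for no further film configurations. Run the covered and bare pathways already queued, two pathway-weeks in total, and report their difference in the standard template. Given the measured, unchanging film position, I am confident this is sufficient.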